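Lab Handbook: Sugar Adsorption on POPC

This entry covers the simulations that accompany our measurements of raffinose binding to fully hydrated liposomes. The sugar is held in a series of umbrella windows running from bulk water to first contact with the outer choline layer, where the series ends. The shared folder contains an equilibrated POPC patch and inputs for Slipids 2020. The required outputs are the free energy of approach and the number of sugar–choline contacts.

1. Identify which lipid segments the solute can reach, since this determines the appropriate parameters. Near the esters, the original Slipids is the safer start, because the 2020 version degrades sn-1 order and removes the depth offset between the esters. These windows stop at the choline surface, so that concern does not apply.

2. Keep the supplied 2020 parameters. Their improved headgroup order benefits the region being sampled, and a comparison of ester depths between versions would not alter this choice.

3. Run with Verlet lists, particle-mesh Ewald and dispersion corrections, setting both cutoffs to 1.4 nm. Hold these constant across windows, because cutoffs can influence lipid packing.

4. Make the routine checks of area per lipid, thickness and headgroup order on the sugar-free patch. These help catch setup errors before production.

5. Confirm that neighboring windows overlap, then calculate the free energy profile and contact counts. Estimate uncertainties by block averaging, since successive frames are correlated.

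6. Record the release and its poorer sn-1 description, so that anyone reusing the files for a penetrating solute knows to reconsider.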